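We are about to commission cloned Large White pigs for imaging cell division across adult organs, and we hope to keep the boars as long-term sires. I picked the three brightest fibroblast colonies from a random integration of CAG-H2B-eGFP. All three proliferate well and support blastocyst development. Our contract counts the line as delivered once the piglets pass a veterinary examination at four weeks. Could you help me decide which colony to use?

Your brightest colonies probably make the most histone fusion, and your four-week examination comes before the trouble would show. Pigs with strong CAG-H2B-eGFP expression can start life normally and develop disabling tremor, hind limb lameness and ataxia at three to five months. Excess fusion is the likely explanation, although it is unproven. With no known safe threshold, I would not rely on a dimmer CAG colony either.

Retarget fresh fibroblasts with Cas9 at the ACTB 3′ untranslated region, keeping the actin coding sequence, stop codon and polyadenylation signal. Use a circular donor holding an internal ribosome entry site and porcine H2B-eGFP between roughly 1 kb arms, without a promoter, marker, extra polyadenylation signal or intact guide target. Sort around day four, grow single-cell colonies, and confirm both junctions and one wild-type allele. Clone a uniformly labeled heterozygote. About half the CAG brightness is enough to image chromosomes, and such pigs can become healthy breeders.

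Finally, amend the contract to require normal gait well past five months, and check offspring likewise before expanding.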